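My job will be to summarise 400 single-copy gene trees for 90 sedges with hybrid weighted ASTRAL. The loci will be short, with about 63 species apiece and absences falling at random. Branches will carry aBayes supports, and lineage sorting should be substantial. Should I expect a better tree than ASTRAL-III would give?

These inputs are incomplete, and enough gaps can change which method performs best. For unknown reasons, hybrid weighted ASTRAL can drop behind ASTRAL-III when scattered absences reach about 80%. There I would run Asteroid and unweighted ASTER alongside ASTRAL-III. Loci restricted to clades would send me to support-weighted ASTRID.

But 63 of 90 leaves only 30% missing, at random, so neither condition holds. I am comfortably within the 20–60% range where weighting leads, and can expect it to be more accurate on average. I'll keep the weak branches, rescale each aBayes value s to (3s − 1)/2, and run hybrid weighted ASTRAL as planned.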